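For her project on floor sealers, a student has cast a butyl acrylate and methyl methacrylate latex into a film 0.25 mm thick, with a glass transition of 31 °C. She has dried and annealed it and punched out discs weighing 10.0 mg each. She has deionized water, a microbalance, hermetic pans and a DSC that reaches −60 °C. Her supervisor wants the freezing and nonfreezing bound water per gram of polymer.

**Question 1. How should she bring the discs into contact with water, and why?**

She should leave the weighed discs in a large excess of deionized water at room temperature for seven days before loading any pan. This choice affects her answer most. Wetting a dry disc in the pan and scanning promptly probably leaves its interior short of water, even with thermal cycling. The freezing bound peak may never appear, and total bound water may be understated by something like a sixth to a half. She should also weigh identical companion discs each day and, if they never level off, quote her results for that particular soak time.

**Question 2. How does she get from a prepared disc to the requested numbers?**

She seals it in a hermetic pan and subtracts 10.0 mg from the loaded sample mass to find total water. Scanning at 5 °C/min between −60 and 60 °C, she heats, cools and heats, then measures the next cooling run. A heating run would merge the two signals she needs.

She integrates the sharp free-water peak near −20 °C and the whole freezing bound signal between about −40 and −50 °C, even if it has two parts. She then applies these relations and divides each result by the dry mass:

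- Water mass = peak heat ÷ crystallization enthalpy.
- Total bound water = total water − free water.
- Nonfreezing water = total bound water − freezing bound water.

She must name her enthalpy. Supercooled water releases about 290 J/g at −20 °C, so choosing 334 J/g undercounts free water and raises the bound total.

**Question 3. What should she verify before handing in the result?**

Her bound water should roughly follow the uptake found by weighing. If there is no cold peak, she should try a longer immersion before concluding that the sealer has no freezing bound water. The seven-day guideline comes from a small family of acrylics, and quicker or hotter treatments are unproven, so she would need to validate either against discs soaked for the full week.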